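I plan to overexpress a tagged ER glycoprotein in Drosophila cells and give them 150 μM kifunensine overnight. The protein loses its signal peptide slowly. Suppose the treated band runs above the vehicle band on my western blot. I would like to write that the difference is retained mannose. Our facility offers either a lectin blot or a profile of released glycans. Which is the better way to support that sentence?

First remove the N-glycans from both samples and see whether the gap closes. Neither of your options tests that. More Man9 in a glycan profile establishes mannose retention, and a lectin reports on the sugars it binds, but neither shows that mannose explains the whole shift.

After long, high-dose kifunensine treatment, a protein can still run above its control with its N-glycans gone. This is known qualitatively for overexpressed, tagged EDEM1 in a human cell line. In fly cells it is only a risk, but your treatment and slow signal cleavage make it worth checking.

1. Denature the vehicle and treated lysates as the PNGase F manufacturer directs.
2. Split each, adding PNGase F to one half and buffer to the other, and incubate them alike.
3. Run all four on one gel, with the digested samples adjacent and containing similar amounts of your protein.
4. If a gap remains, repeat with more enzyme or a longer incubation.

Insect cells can make core α1,3-fucosylated glycans that resist PNGase F, so confirm that the N-glycans are really gone before interpreting a stubborn difference.

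A gap that survives complete removal cannot be due only to mannose on those glycans. Its cause is unknown even for EDEM1. The drug might delay signal sequence cleavage, or the protein might gain a modification that the enzyme leaves behind. If you need to pursue the signal sequence, N-terminal mass spectrometry is the first thing to try.

Let the digested lanes choose your sentence. If they line up, attribute the shift to N-glycans and stop. If they stay apart after complete digestion, write that retained mannose may contribute but does not explain the shift alone.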